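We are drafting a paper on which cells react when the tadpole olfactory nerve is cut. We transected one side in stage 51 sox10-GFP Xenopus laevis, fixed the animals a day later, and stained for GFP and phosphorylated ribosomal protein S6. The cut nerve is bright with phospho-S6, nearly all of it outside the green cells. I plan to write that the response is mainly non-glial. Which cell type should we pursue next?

Keep the glia on your list, because a GFP-negative cell here can easily be an ensheathing cell. Even antibody-enhanced sox10-GFP picks out just a few round cells, mostly near the surface, whose identity is unresolved. The fusiform cells wrapping the axon bundles, around 300 per nerve, are seen with vimentin.

Repeat the transection with nasal dextran electroporation about three days before fixation. At 24 hours after injury, fix for one hour and prepare 300 µm horizontal slices. Stain for vimentin (1:250, two nights, 4°C), phospho-S6 and nuclei. In resliced stacks, identify putative ensheathing cells by their bipolar shape and processes enclosing axons, then score phospho-S6 within them. Do not assume that an outer sleeve is glial, since fibroblasts may carry vimentin too.

For the overall response, crop out the bulb and divide the summed, background-subtracted signal of the cut nerve by that of the intact nerve. Several populations respond, so phospho-S6 alone identifies none of them.

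Marker findings differ among labs, so compare GFP with vimentin on your uncut side before rewriting the claim.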